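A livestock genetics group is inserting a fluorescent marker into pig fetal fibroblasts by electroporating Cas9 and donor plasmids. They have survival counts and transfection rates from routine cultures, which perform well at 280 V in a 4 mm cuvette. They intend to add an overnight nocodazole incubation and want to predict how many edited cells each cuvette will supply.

An edited cell must survive, take up DNA and integrate it. Yield is therefore N × S × T × K, where N is cells loaded, S is survival, T is the transfected fraction of survivors, and K is the knock-in fraction among those.

Reusing 280 V assumes that the drug changes only K. But overnight arrest can make fibroblasts so sensitive to pulses that S collapses, while K barely rises. Yield then falls.

To recover S, lower the field, which is voltage divided by gap. After a 15-hour arrest, test 75%, 85% and 100% of the usual setting: 210, about 240, and 280 V. Calculate S next day as live pulsed cells divided by live cells in an equally seeded, arrested, unpulsed sample. Choose the voltage maximizing S × T.

Alternatively, raise K without prior arrest by pulsing untreated cells normally in 70 µg/ml nocodazole, then plating without drug. The possible gain, around fourfold, rests on one mouse reporter line, and findings differ among labs. For pig cells, measure it against matched DMSO and sequence both junctions.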